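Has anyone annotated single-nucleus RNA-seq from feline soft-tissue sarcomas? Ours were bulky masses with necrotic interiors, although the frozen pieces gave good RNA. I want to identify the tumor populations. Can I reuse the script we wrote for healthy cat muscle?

You could miss much of the cancer if that script removes nuclei above 5% mitochondrial counts, because tissue dying in the animal can yield informative profiles well beyond that. Allow mitochondrial UMIs up to roughly 50% of the total, regress out the percentage and cluster. Inspect mitochondria-rich groups for lineage markers and copy-number changes, and stain neighboring sections for cleaved caspase-3. Keep supported populations and discard low-complexity ones without an identity. That ceiling comes from scant human evidence, so compare your conclusions with and without those nuclei.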